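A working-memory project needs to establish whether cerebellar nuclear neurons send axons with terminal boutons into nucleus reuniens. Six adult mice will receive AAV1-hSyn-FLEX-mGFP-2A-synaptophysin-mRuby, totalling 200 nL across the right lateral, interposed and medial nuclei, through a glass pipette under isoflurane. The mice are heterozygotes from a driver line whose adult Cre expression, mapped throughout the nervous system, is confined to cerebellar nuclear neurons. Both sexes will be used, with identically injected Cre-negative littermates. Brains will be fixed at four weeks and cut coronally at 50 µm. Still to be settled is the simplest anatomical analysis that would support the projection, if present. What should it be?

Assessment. The claim requires that fluorescence in nucleus reuniens belongs to cerebellar nuclear neurons and marks boutons. The first consideration is therefore its source. AAV1 can travel retrogradely and cross synapses anterogradely, and 200 nL may spread beyond the nuclei. Here, however, the virus carries a Cre-dependent reporter and no recombinase, while adult Cre is confined to the intended neurons. Genomes reaching a relay should remain silent, and the Cre-negative littermates will reveal any leaky expression.

The next question is whether labelled axons terminate or merely pass through, since cerebellar fibres supply neighbouring thalamic territory. Membrane GFP alone could not decide this, but synaptophysin-mRuby concentrates at vesicle clusters. Overexpressed protein also travels in small packets, so a red speck is insufficient, whereas bright puncta within swellings on branching green axons are good evidence of boutons. That same criterion rejects autofluorescent granules, which lack a parent axon.

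Location could also mislead, because reuniens is small and a 50 µm section superimposes structures at different depths. Confocal stacks resolve the overlap, and a counterstain, the third ventricle and the mammillothalamic tracts place the field. Finally, bouton counts will not scale exactly with projection strength, since transduction is incomplete and may favour one nucleus. This would weaken a negative result or a comparison among nuclei, but it cannot undermine boutons actually seen. Four weeks is ample for the label to reach the thalamus.

The analysis will therefore be direct confocal imaging of a regularly spaced, counterstained series through reuniens on both sides, with contralateral label expected to predominate. For each mouse, it will document labelled somata at the injection site and the presence of green axons bearing red varicosities inside the nuclear boundary, with littermates imaged at identical settings. Consistent findings across animals would support the anatomical projection with high confidence, and no further tracing or ultrastructural work is needed for that claim.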